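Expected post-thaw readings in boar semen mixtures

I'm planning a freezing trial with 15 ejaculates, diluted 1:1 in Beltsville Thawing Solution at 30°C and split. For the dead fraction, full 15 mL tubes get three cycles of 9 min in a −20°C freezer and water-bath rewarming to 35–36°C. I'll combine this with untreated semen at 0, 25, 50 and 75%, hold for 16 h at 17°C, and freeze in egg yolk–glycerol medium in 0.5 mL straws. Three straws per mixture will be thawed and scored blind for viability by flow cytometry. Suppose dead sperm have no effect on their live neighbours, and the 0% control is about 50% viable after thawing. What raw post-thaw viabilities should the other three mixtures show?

If the treated fraction were entirely dead, viability would be 50% multiplied by the untreated share. That depends on the killing step working.

Freeze–thaw killing relies on ice forming, as it does in small aliquots or liquid nitrogen. A full 15 mL tube in freezer air cools slowly, with a time constant of roughly 15–25 minutes. Starting at 30–36°C, it would reach only about 8–19°C in nine minutes. It would not freeze, and each rewarming resets the cooling.

Boar sperm are unusually sensitive to chilling below about 15°C, so some will be injured. However, brief, gradual cooling in extender is unlikely to kill nearly all of them. If, for illustration, the treated fraction retained half its normal post-thaw viability, the mixtures would read about 44%, 38% and 31%. That excess could be mistaken for protection by dead sperm.

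The 25%, 50% and 75% mixtures should show 37.5%, 25% and 12.5% only with a completely killed fraction. As planned, they will probably read substantially higher, closer to the control. Snap-freeze small aliquots in liquid nitrogen, or freeze until solid in each cycle, and confirm near-zero viability by flow cytometry before mixing.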